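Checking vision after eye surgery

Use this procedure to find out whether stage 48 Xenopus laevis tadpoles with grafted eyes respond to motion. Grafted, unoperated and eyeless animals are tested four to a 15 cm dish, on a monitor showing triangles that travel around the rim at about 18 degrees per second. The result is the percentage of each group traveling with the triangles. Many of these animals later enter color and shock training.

A tadpole counts as a follower only if it both swims and goes the right way. Satiated animals often fail the first requirement, so routine feeding can make a working graft appear useless.

1. Move all groups from their last meal into clean medium 24 hours before testing, and label the tanks "Do not feed." This step matters most, because it encourages scorable swimming.
2. Omit the morning feed and use food-free dishes, since tadpoles eat whatever is suspended.
3. After 15 minutes, record clockwise, counterclockwise or other. Reverse the triangles, repeat, and average the two following fractions to balance turning preferences.
4. Compare with both controls, because eyeless swimmers sometimes follow by chance. If scores are low, count still animals and look for uneaten food before doubting the grafts.
5. Feed immediately afterward. Also feed just before and during shock training, because hungry animals fail to learn.

The ideal fasting time has not been established. Pilot it at your rearing temperature, confirming that most animals are active and healthy.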